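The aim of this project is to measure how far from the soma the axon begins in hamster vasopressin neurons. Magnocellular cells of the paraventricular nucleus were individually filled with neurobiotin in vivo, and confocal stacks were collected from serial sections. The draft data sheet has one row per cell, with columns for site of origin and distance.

One row per cell presumes one axon, yet the corresponding rat neurons can have several axon-like processes. That evidence is slight and may not extend to hamsters, so we will check directly. Every process from the soma and proximal dendrites will be followed throughout, including past interruptions at myelinated tracts, and then classified by destination, caliber and branching. Beading alone will not qualify it. Each independent axon-like origin, verified through focus, will receive its own row and distance. Collaterals and ambiguous beaded processes will be counted separately.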